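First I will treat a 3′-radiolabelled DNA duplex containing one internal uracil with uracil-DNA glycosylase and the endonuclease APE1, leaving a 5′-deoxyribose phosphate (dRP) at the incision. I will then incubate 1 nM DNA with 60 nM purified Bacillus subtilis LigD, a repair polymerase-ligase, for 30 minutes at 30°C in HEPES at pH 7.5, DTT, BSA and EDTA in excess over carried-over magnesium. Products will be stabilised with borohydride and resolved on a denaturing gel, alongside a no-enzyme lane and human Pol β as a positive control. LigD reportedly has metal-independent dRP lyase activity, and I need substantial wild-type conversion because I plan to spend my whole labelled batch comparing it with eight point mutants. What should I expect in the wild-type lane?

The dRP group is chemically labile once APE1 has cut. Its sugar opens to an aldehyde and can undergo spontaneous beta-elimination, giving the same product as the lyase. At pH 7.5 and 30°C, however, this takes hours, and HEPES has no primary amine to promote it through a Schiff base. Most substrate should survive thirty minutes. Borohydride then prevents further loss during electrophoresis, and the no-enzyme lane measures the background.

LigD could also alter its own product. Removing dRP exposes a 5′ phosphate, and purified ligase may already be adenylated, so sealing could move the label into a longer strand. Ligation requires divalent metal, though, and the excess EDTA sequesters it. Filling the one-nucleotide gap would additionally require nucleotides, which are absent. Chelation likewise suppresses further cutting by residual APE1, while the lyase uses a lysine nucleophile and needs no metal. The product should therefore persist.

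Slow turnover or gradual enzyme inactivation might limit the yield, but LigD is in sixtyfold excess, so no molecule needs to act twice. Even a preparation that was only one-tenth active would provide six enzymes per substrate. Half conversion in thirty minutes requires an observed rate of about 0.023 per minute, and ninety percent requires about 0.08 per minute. Those figures help only if this substrate supports the reaction, however. Metal independence describes the elimination step and says nothing about which repair intermediate LigD recognises. Here the gap stays open throughout, so the whole labelled batch rests on the untested assumption that the lyase can act before the polymerase.

Either order is chemically reasonable, and the preference is an empirical matter that no calculation supplies. Unlike Pol β, B. subtilis LigD turns out to leave dRP essentially untouched until the gap is filled. It apparently needs the upstream end to abut the downstream duplex, though support for that explanation is thin.

The wild-type lane will most likely show only background release, beside a successful Pol β control. Build a pre-filled nick instead, with two adjacent strands pairing every template base and an extra unpaired 5′-phosphorylated deoxyuridine on the labelled downstream strand. Glycosylase treatment alone then gives a dangling dRP, whose removal requires neither metal nor synthesis. Compare wild type on small amounts of both substrates before committing material to the eight mutants.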